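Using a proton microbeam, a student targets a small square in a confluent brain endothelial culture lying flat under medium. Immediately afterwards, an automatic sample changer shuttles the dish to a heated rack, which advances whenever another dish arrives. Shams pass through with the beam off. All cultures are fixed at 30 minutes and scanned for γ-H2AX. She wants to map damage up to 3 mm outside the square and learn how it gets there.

The sample changer and rack keep stirring the medium during signalling, although nobody picks up a dish.

Question 1. How is this likely to affect her map?

The map probably reads too low, even far from the square. Cells appear to renew the signal through ATP, IP3 and calcium, using gap junctions and hemichannels that open within minutes. Motion likely sweeps released messengers into the bulk liquid, interrupting this renewal. Beam-off dishes have no radiation signal to interrupt, so subtracting them leaves the shortfall intact.

Question 2. How should she obtain a trustworthy profile?

Above all, she should disable the changer and leave each dish warm and still until it is fixed, adding any drugs beforehand and exchanging no medium. If automation is essential, she should run both parked and shuttled dishes, each with shams and the same fixation time.

She should record the field on radiosensitive film beneath the dish, ensuring that the protons reach it, and draw the border at two thirds of maximum intensity. A dose at the film's detection limit should produce no response. In every distance bin, excess equals 100 × positive nuclei / total nuclei minus the sham percentage. High-magnification foci measurements should confirm the scan's scoring.

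Over a band specified in advance, parked excess minus shuttled excess gives the bias. She can normalise to the border to compare shapes, but should keep absolute values too.

Question 3. How can she test the mechanism, and what remains uncertain?

She should vary time and dose, since damage may peak after several hours and change little with dose. She can then apply hemichannel or purinergic blockers. Because these also affect targeted cells, she should separately electroporate impermeant calcium, IP3 or reactive oxygen inhibitors outside the square, with vehicle controls.

The motion effect has little evidence behind it, and dilution remains an interpretation. It may not apply at later times or in sparse cultures, and only her own comparison can establish its size.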